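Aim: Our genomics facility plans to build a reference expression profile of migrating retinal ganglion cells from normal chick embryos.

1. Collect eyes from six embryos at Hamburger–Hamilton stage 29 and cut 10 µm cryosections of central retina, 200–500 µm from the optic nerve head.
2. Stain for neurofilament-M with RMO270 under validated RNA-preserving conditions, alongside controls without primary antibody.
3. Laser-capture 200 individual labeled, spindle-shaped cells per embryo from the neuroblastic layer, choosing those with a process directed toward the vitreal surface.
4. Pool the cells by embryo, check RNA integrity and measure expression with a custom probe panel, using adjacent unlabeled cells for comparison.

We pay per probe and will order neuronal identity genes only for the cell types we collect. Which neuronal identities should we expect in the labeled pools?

At stage 29, about six days of incubation, central chick retina is producing several kinds of neuron at once. Ganglion cells are still being born, but so are amacrine cells, horizontal cells and photoreceptors. I therefore need to know whether anything in steps 2 and 3 separates them.

Neurofilament-M is a convincing ganglion cell marker when the cell lies in the ganglion cell layer and sends an axon toward the optic nerve. In the neuroblastic layer, I trust it much less. It is a structural protein that young neurons can express as they begin differentiating and then shut off, so its later restriction says little about which newborn cells contain it.

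Shape doesn't settle the matter either. Almost any cell squeezed into this epithelium looks like a spindle. Young amacrine and horizontal cells both move vitreally, and photoreceptor precursors can temporarily have a process pointing that way. In a 10 µm section, I could rarely follow that process far enough to call it an axon.

The controls without primary antibody address background staining, but can't exclude real neurofilament in another cell type. RNA degradation is already covered by the validated staining and integrity check. The unlabeled neighbors will probably be mostly cycling progenitors, so comparison with them would make any young neuron look distinct.

Once 200 cells are pooled, their individual identities are lost, and only transcripts with a probe will be seen. A panel limited to ganglion genes would return a strong signal and appear to confirm purity, however many other neurons were present.

I would expect ganglion cells together with amacrine, horizontal and photoreceptor precursors, the last mainly cones. I am fairly confident that the pools will extend beyond ganglion cells, though unsure of the proportions. Bipolar cells are mostly born later and should contribute little. I would order probes for all four expected classes, such as POU4F2 and POU4F3 for ganglion cells, TFAP2A for amacrine and horizontal cells, LHX1 and PROX1 for horizontal cells, and OTX2 and visinin for photoreceptors, and describe the result as a profile of young neurofilament-positive retinal neurons.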